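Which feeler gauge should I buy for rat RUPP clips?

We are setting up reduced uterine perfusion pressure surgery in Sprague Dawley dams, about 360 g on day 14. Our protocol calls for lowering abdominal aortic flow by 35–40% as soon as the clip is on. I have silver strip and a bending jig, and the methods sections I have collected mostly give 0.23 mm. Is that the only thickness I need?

Copying the published 0.23 mm is the natural first move, but expect it to take away about 85% of distal aortic flow on placement. The familiar "40% reduction in perfusion" does not describe that measurement. Pressure is a different quantity, and tissue flow days later has probably benefited from compensation. Only borrow a size calibrated for your vessel, quantity and time point.

Buy a 0.43 mm (0.017 inch) gauge, plus 0.38 and 0.48 mm. The middle size is your starting point, though it rests on older work and needs checking in your rats.

In pilot dams, seat a transit-time probe downstream of the clip site, between the renal arteries and the iliac bifurcation. Hold anesthesia steady, record for ten minutes, apply the clip and record for five more. Each dam's percentage reduction is 100 × (1 − flow after / flow before).

Open the gap a little if that exceeds 40%, and close it a little if it is under 35%. Small moves matter because flow responds nonlinearly. Repeat the exercise whenever animal size or clip design changes.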